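Dear colleague,

A biochemist testing inhibitors naturally assumes that the beads in a pull-down merely carry the bait protein. Yet certain inhibitors, the molecular tweezers, adhere to those beads. Effective compounds then look useless, and the apparent winner is simply the one that doesn't stick.

A fish immunologist makes a similar assumption about the absorbent used to gather skin mucus. Medical wipes lose the immune protein C5, while gauze loses antibody, probably through binding. In each field, a seeming biological difference can belong to the consumable.

That brings me to your proposal.

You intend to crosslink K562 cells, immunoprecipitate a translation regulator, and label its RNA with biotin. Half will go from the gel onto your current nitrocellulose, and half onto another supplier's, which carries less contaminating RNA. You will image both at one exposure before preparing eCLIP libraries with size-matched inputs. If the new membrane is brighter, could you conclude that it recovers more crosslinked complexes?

Your comparison changes a solid and assumes that only the intended cargo responds. But each material has its own incidental attachments, so totals can shift while the wanted component stays constant. Free RNA is your counterpart to the tweezers and mucus proteins, although its mechanism of retention is unknown. Because you measure what stays behind, it would raise your reading, and you might reward the less selective membrane.

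So brightness alone wouldn't establish better recovery. Non-crosslinked RNA ordinarily gives around 8% of the signal, sometimes 20% or more, and a less contaminated product can retain more of it. Put an equal, unirradiated sample beside the crosslinked one on both membranes, and compare their background-subtracted ratios. Look for foreign sequences in the inputs as a separate test. Before rejecting either product, make libraries on both. Enrichments generally change little, and if the membranes agree as well as replicates do, retention is unlikely to be distorting your peaks.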